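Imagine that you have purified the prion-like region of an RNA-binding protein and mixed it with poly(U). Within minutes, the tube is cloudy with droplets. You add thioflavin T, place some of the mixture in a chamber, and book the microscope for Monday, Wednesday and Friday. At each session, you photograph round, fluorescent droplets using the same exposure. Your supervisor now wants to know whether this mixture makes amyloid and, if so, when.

Those photographs cannot settle it. Even newborn droplets take up the stain and shine, and their appearance can hold steady while fibrils accumulate. This may not hold for every protein, but never make brightening a requirement.

Instead, follow the whole sample in a plate reader from the moment you mix. Subtract a dye-plus-RNA blank, and find when the signal has climbed halfway from its fresh value to its plateau. That half-time is your clock. Then compare fresh and aged material by electron microscopy. A sustained rise together with new, unbranched fibrils establishes conversion.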